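An effect that comes early and then gives way is invisible to anyone who looks late. Take the insecticide lotilaner. When it first reaches a fly's GABA receptors along with a little transmitter, their current grows, and only later pulses are inhibited. The reason is uncertain, but record after pretreatment and you would swear that the increase never occurs.

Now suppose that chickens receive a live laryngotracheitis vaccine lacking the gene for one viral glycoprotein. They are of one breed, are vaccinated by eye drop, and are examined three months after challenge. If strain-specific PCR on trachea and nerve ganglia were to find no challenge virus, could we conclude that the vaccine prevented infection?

Again we have skipped the beginning. A short bout of infection would be our first pulse, and the quiet tissue our later recording. Only the pattern is shared, since here immunity would do the erasing, but we might mistake containment for prevention.

You can start over with a fresh cell, whereas these birds must be read from their traces. In macaques given nef-deleted SIV, the missing protein serves this purpose, because PCR-negative animals can have Nef-specific T cells or Nef staining. Whether that transfers to chickens needs checking. Test spleen T cells against peptides that the vaccine cannot encode, and stain tissue for the missing glycoprotein, validating both on challenge-only and vaccine-only birds. Then report three groups: overtly infected, probably infected but controlled, and without evidence of infection.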